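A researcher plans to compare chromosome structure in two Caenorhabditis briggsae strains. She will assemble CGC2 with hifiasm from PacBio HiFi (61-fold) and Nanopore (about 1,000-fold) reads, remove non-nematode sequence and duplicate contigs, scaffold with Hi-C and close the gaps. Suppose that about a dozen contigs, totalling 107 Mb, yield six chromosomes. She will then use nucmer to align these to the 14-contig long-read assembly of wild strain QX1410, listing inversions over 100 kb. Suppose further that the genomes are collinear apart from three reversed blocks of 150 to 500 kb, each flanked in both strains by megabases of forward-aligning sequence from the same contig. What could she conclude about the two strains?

A segment's orientation passes from reads to contigs, then to scaffolds and finally to the alignment. The easiest place to reverse it accidentally is scaffolding, because Hi-C can orient short contigs poorly. That error flips whole contigs, however, leaving breakpoints at joins or filled gaps. These blocks lie within contigs in both strains, with megabases of forward sequence on either side, so neither scaffolding nor gap closing explains them.

An assembler could still reverse a block internally by taking the wrong path between inverted repeats. Those repeats would have to be nearly identical and longer than the reads could bridge. This is unlikely with CGC2's accurate HiFi and very deep Nanopore coverage, and uncommon in a long-read assembly as contiguous as QX1410's. At the alignment step, nucmer can produce short reversed matches between repeat copies, but these would not replace 150 to 500 kb of collinear sequence.

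She could therefore conclude that the strains have the same overall chromosome structure at this resolution, apart from three inversions that are very likely real. Reads from each strain spanning the breakpoints would provide simple confirmation. Deciding which strain carries the ancestral orientation would require an outgroup.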